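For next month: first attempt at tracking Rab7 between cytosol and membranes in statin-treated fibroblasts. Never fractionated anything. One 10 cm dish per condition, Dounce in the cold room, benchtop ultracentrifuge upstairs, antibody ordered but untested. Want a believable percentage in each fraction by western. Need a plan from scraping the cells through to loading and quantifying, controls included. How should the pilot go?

I'd use one 100,000 × g spin and load equal proportions of supernatant and pellet. First test the antibody on spare lysate for a band near 23 kDa, ideally lost on knockdown. Split that lysate in Laemmli, boiling half for 5 minutes and leaving half at room temperature for 15, since heat occasionally erases the band of even a small membrane-associated protein. Rab7 usually tolerates boiling, so keep it unless unheated is clearly better. Then compare vehicle, statin (try 10 µM simvastatin, 24 hours) and statin plus 10 µM geranylgeranyl pyrophosphate, which should prevent the cytosolic shift.

Keeping everything cold, scrape into PBS, pellet, and swell for 10 minutes in 300 µl of 10 mM HEPES pH 7.4, 10 mM KCl, 1.5 mM magnesium chloride and protease inhibitors. Dounce until about 90% stain with trypan blue, starting with 30 tight strokes. Switch to a 27-gauge needle if they resist. Add NaCl to 150 mM and clear at 800 × g for 5 minutes, keeping that pellet to check losses.

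Save 50 µl as input and ultracentrifuge 200 µl for an hour, marking where the nearly invisible pellet will land. Collect the supernatant and dissolve the pellet in 200 µl of buffer with 1% SDS.

Prepare all samples in Laemmli at your chosen temperature and run equal volumes on a 12% gel, with an input dilution series to check linearity. Probe GAPDH for cytosol and LAMP1 for membranes. Percent cytosolic is 100 × S/(S + P), believable when the markers separate and S + P recovers roughly 80 to 120% of input. Then do three independent repeats.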